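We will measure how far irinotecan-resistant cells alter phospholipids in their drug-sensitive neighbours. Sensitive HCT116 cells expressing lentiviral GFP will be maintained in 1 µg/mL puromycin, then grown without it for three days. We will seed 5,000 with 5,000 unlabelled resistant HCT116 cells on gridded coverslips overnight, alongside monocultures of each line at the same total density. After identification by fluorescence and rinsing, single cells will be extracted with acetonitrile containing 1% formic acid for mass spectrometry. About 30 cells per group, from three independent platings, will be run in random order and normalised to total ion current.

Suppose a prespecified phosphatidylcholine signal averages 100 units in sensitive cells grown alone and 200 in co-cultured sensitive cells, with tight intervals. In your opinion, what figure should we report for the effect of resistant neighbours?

If your twofold difference turned out to be wrong despite clean controls, I would look first at the extraction. A GFP-positive cell could be correctly identified while the solvent also collected lipid from an unlabelled neighbour, and sensitive monocultures would never reveal that. However, if a tenth of the ion current came from a resistant cell, that cell would need a signal of roughly 1,100 units to lift 100 to 200. Your resistant monoculture will show whether that is remotely possible. With 10,000 cells on a typical coverslip overnight, you should also have plenty of separated cells to sample, so I think this is an unlikely explanation.

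I would next consider the label and selection history. GFP expression or puromycin could alter lipids, but both sensitive groups are the same labelled line with the same three-day washout, so those effects are shared. Loss of GFP would put sensitive cells into the presumed resistant group without contaminating the fluorescent group you are comparing. Matching total density also removes the obvious crowding explanation.

Finally, normalising to total ion current could double the value if everything else fell by half. That would take a large, systematic change between similarly rinsed cells of the same line, and random run order protects against instrument drift. It is unlikely here, and the raw intensities you already collect will show it. Normalisation mainly means that your measurement is a relative abundance.

I would report a twofold increase, or 100% above sensitive monoculture, in the normalised signal of that phosphatidylcholine after overnight 1:1 co-culture with the resistant line. Give the interval for the ratio with plating as the independent unit. That figure is the effect of having those neighbours, whether it arises through lipid transfer or altered metabolism in the sensitive cells.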